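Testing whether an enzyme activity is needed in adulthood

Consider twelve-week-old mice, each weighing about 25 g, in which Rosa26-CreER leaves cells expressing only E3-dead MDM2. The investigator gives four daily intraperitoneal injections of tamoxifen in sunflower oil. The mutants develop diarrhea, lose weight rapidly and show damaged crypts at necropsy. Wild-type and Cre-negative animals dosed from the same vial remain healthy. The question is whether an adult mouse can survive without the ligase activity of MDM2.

The telling detail is that the failing organ lies where the oil was deposited. E3-dead MDM2 lets p53 accumulate, and an abdominal bolus is suspected of stressing the intestine at just that moment. Because damage requires mutation and procedure together, both control groups look normal even if the genotype is survivable.

The informative comparison is therefore between routes. Under an approved protocol, inject a small group subcutaneously with 3 mg of tamoxifen on the first day and 2 mg on each of the next three, matching doses in any intraperitoneal comparison. Record weight daily and take histology at days 5 and 10. Establish comparable switching by allele-specific PCR and p53 staining, and measure recombination again in long-term survivors.

Mutants induced under the skin can be expected to keep their weight and an essentially normal gut, and may live for months. Survival does not exclude pancreatic or liver injury, so measure plasma lipase, ALT and AST. These expectations rest on few animals and should be confirmed in each colony.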